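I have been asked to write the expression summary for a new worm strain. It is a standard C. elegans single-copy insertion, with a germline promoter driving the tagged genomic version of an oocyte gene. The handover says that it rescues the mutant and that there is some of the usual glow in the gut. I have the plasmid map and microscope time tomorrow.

I should predict from the entire map. The native introns came along, and they might drive intestinal expression through GATA-factor sites despite the germline promoter. That mechanism is uncertain, but I cannot call the glow autofluorescence without testing it. I will image whole tagged and untagged animals, matched for age and settings, and include a long exposure. Then I will subtract the untagged mean gut intensity. If the remainder exceeds control variation, is specific to the tag's channel and recurs in independent insertions, I will report probable intestinal expression too.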